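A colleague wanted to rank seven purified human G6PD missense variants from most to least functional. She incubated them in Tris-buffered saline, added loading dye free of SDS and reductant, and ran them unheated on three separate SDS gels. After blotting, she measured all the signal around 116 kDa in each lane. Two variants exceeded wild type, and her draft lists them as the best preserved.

Ranking by total dimer is most people's first choice, but it may have promoted her worst variants. Active G6PD becomes roughly 70% monomer on these gels, whereas impaired structural NADP+ binding leaves a persistent, slower, dysfunctional dimer. She should measure top, middle and bottom dimer and monomer separately, dividing each background-corrected value by their sum. More top dimer and less monomer than wild type signals a defect, while normal lanes remain tied. Experience elsewhere is mixed, so she should verify this reading by activity and size-exclusion chromatography.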